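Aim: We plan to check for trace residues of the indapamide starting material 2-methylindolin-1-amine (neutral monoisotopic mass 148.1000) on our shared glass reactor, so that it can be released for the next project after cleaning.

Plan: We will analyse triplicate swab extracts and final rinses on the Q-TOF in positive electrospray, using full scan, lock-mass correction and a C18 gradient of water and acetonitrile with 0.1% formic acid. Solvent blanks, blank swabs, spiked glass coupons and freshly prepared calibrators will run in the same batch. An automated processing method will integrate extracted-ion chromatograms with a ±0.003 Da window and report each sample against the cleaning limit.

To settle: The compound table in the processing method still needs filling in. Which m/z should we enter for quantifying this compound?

The formula C9H12N2 gives a protonated molecule at m/z 149.1073, which would be the routine entry. The familiar phthalate background at 149.0233 lies far outside our window, and lock-mass correction should keep drift well within it. Our blanks and spiked coupons cover swab background, recovery and much of the risk of suppression.

However, this compound is a hydrazine with an electron-rich ring and a fairly weak bond between its nitrogens. It could oxidize in the electrospray source to give 148.0995 or 147.0917, or lose ammonia to give 132.0808. We cannot tell from the formula which ion will dominate, and a narrow window at 149.1073 would miss all three. A complete failure would be obvious from the calibrators, but a weak protonated ion whose share changes with concentration or matrix could give a passable curve and unreliable sample results.

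The same reactivity matters before injection. Our calibrators will be fresh, whereas anything on the reactor will have spent time as a thin film exposed to air and cleaning agents. It may have oxidized, lost its amino group to give 2-methylindoline at 134.0964, or, if we rinse with acetone, formed a hydrazone at 189.1386. Coupons that we spike and swab straight away would show good recovery while the automated report passed a reactor still carrying converted residue. We think this is a real possibility, though we cannot say how much would convert. Fortunately, full scan records these ions without any change to acquisition.

We should therefore treat 149.1073 as provisional and fill in the final value after injecting a fresh standard near the cleaning limit through the actual gradient, choosing the strongest reproducible ion that belongs to the compound's peak. In that same short run, we should include an extract from a spiked coupon exposed to our cleaning solvents and left for as long as the reactor stands before swabbing. Any substantial product it shows should get its own row in the table, so that we do not release the reactor merely because the parent has disappeared.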